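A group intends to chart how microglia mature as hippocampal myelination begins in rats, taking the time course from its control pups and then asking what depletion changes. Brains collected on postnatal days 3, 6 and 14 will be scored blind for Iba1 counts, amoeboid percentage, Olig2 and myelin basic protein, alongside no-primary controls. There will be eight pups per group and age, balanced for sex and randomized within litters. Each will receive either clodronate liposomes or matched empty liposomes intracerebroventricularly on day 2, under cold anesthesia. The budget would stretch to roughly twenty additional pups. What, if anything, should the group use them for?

The control pups are being asked to do two jobs. For the depletion comparison, empty liposomes are well suited, since they match the anesthesia, injection and lipid load, leaving clodronate as the difference. But those same pups are also meant to show how microglia normally mature, and every one will have been chilled, punctured and given particles that phagocytes readily engulf, right beside the hippocampus.

That matters for these particular readouts. Injury and liposome uptake can make microglia rounder and alter their numbers and Iba1 staining. The first collection comes just one day after injection, when a reaction could be strong. A high amoeboid percentage on day 3 that falls by day 14 is what normal maturation should look like, but it is also what recovery from an insult would look like. Inflammation could shift Olig2 and myelin basic protein too. The distortion may prove small, but nothing in the present design could reveal it.

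Other uses for the pups seem less pressing. Blind scoring, randomization within litters and no-primary controls already address observer bias, litter effects and secondary antibody background. Adding three pups per group and age would improve precision modestly while leaving the ambiguity intact. A day 10 collection would help locate the onset of myelination, but on the same potentially disturbed curve. Saline injections would isolate the effect of the liposomes, yet still include the wound and the cold.

Untouched littermates would supply the missing baseline. They would not tell the group which part of the procedure caused any disturbance, but its question doesn't require that. If they track the empty-liposome pups closely, the depletion results can be related to normal development with more confidence, although small differences could go undetected. If they diverge, the clodronate effect should be described as occurring against an injected background.

I would use eighteen pups as an unanesthetized, uninjected group, three males and three females at each age, randomized within the same litters and processed alongside the rest. Take the developmental time course from them, and keep empty liposomes as the comparator for depletion.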